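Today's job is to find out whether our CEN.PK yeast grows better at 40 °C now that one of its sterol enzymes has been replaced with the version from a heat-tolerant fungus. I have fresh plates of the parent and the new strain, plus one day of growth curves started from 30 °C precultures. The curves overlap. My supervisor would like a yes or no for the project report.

Those curves only describe the first day in the heat, when even a useful replacement may show nothing. Both strains could still be running on enzymes and lipids made at 30 °C, although that explanation is untested. I need many more doublings at 40 °C, and leaving saturated flasks in the shaker won't supply them.

I'll preculture five colonies of each strain separately at 30 °C, then start each at OD600 0.1 in 20 mL of YPD, shaking at 200 rpm and 40 °C. Every 24 hours I'll record the density and restart at 0.1. A reading of 2.5 means carrying 0.8 mL into 19.2 mL of fresh medium.

I'm booking the shaker for seven passages, and a tie in the first two is no reason to stop. If the plotted densities are still moving at the end, I'll keep going. Once they settle, I'll average the last three passages within each lineage and compare five values against five with a two-sided Welch's t-test. For now, the report should say that sustained growth is untested.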